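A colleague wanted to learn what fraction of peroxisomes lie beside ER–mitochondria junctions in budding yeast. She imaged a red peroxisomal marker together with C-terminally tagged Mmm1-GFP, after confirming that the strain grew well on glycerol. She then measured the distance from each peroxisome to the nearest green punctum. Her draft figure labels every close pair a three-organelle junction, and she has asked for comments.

The figure needs evidence of the third organelle. Tagged Mmm1 makes puncta lacking both mitochondria and partner subunits in approximately a quarter of cells, even when respiratory growth is fine. A peroxisome beside one would be scored as a false junction. Repeat the experiment with endogenous Mdm12-GFP and a blue mitochondrial matrix marker, and measure distances only to puncta touching mitochondria in single optical sections. Alternatively, add that marker to the present strain, verify every punctum and report the share discarded. Even then, proximity does not prove physical bridging.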